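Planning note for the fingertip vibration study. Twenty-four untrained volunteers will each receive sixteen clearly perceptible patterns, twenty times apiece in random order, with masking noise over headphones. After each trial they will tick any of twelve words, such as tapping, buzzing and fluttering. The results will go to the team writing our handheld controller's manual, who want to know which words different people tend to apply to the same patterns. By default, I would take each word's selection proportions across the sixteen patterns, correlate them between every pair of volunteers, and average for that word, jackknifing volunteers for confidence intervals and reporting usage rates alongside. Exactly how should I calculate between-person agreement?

A correlation between two volunteers' profiles is high when their use of a word rises and falls over the same patterns. That is close to what the manual writers need, provided high and low values do not arise for unrelated reasons.

A shared fondness for ticking a word cannot produce a high value, because correlation removes each person's mean. Random ordering prevents fatigue from lining up with particular patterns, and masking noise deals with agreement based on sound. Volunteers might apply several words according to one simple feature, such as intensity, but they would still be applying those words to the same patterns.

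A low value could reflect noise instead of disagreement. However, the patterns are clearly perceptible, and twenty roughly independent repeats give each proportion a standard error of at most about 0.11, small beside the spread for a word that usefully separates patterns. A word ticked almost always or almost never would also correlate poorly, but the accompanying usage rates reveal those cases. Finally, the 276 pairs are not independent, which jackknifing whole volunteers already accommodates.

The default therefore carries little risk of misleading the writers and can be used as planned. For each word, form the 24 by 16 table of selection proportions, calculate the Pearson correlation between every pair of rows, and take the mean. A completely flat row has no defined correlation, so omit its pairs and state how many volunteers contributed alongside the usage rate. With n contributors, recompute the mean n times, leaving out one volunteer and all of that person's pairs each time. Sum the squared deviations of these estimates from their average, multiply by (n − 1)/n and take the square root to obtain the standard error. The approximate 95% interval is the original mean plus or minus that error times the t value for n − 1 degrees of freedom, which is 2.07 when all 24 contribute.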